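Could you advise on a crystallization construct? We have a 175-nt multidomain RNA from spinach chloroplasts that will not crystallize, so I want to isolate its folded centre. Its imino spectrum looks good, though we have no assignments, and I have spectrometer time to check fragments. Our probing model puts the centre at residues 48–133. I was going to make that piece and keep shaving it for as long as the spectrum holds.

Treat 48–133 as a guess, because probing can miss terminal nucleotides that hold a fold together. Work inward from both ends, ten residues at a time, comparing imino spectra with the intact RNA under matched conditions. When the spectrum deteriorates, keep going and try unequal cuts too, as smaller pieces can regain the native fold. Wherever adjacent constructs differ, including two bad ones, test every intermediate endpoint, one end at a time. Take the smallest piece with all its core signals and no new ones, and verify it by NOESY before setting trays.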